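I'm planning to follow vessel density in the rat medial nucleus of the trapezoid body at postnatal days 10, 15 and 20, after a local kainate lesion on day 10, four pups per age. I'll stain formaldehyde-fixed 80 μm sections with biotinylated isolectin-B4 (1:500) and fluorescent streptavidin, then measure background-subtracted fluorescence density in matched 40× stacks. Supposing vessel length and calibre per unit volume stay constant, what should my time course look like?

Let's ask what each reagent does in this tissue. Isolectin-B4 binds terminal alpha-galactose residues, which rat endothelium carries. So do microglia and macrophages, especially when activated. Kainate, meanwhile, injures neurons and thereby causes microglia to accumulate, enlarge and bind more lectin. We are therefore measuring two labelled compartments, and our lesion expands one of them.

Would that be large enough to matter? Vessels occupy roughly a few percent of tissue volume, and their label is confined to thin walls. Reactive microglia packed into an excitotoxic lesion could plausibly match or exceed that signal. Background subtraction will not remove them, because they are specifically stained objects, and matched imaging settings will not separate them either.

Streptavidin can also bind endogenous biotin, and staining may penetrate 80 μm sections less well as myelination proceeds. Both could shift intensity, but probably by less than the microglial response. Omitting the lectin checks for biotin, and a depth profile checks penetration. Neither would reveal the microglial contribution.

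So we should expect fluorescence to rise even with constant vessel length and calibre. Day 10 should be near baseline if we collect shortly after injection. Day 15 should be clearly higher, and day 20 will probably remain elevated, either at a plateau or declining as the reaction subsides. The exact peak depends on lesion severity, but the curve could easily be mistaken for vessel growth.

To measure vessels, we should use an endothelial marker such as RECA-1, or fill the lumens by perfusion, and trace length and diameter per unit volume. An Iba1 co-stain will show how much lectin signal belongs to microglia and macrophages, while age-matched vehicle-injected pups will separate the kainate response from development. Under your assumption, the traced vessel measurements should stay flat while total lectin fluorescence climbs.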